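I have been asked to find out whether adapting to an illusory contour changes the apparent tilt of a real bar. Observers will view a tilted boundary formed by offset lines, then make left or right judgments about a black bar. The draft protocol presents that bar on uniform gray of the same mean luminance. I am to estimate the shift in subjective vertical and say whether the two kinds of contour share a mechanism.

A quick run on gray could show almost no shift, and I would be wrong to read that as separate mechanisms. Tilt aftereffects weaken when the background changes between adaptor and test. Equating mean luminance does not prevent this, so the draft could miss transfer that is really there.

I need the bar to appear among lines like the inducers. I will copy their orientation, width, spacing and luminance, and take out the offsets so that no contour survives. These continuous lines go midway between the adaptor's line positions, with the bar drawn over them. I expect more transfer there than on gray, though much less than one bar would produce on another.

The lines might bias apparent tilt by themselves, so each background needs its own unadapted baseline. Subtracting that from the adapted point of subjective vertical cancels any additive bias.

I will run both backgrounds in every observer, counterbalance the blocks, compare the two aftereffects directly, and report them together.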